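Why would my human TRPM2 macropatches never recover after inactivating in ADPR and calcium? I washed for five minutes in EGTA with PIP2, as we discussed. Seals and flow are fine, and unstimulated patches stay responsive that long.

Most likely your channels are held inactivated by trapped calcium. The inactivated state appears to bind it so tightly that even the roughly 1 nM left in EGTA prevents recovery. That fits your unstimulated controls, and neither PIP2 nor longer EGTA washes should fix it.

Try low picomolar calcium, using 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, pH 7.1 with NaOH. Omit magnesium, which competes for CDTA, and ADPR, which stabilizes the inactivated state. Keep 10 µM diC8 PIP2 and 200 µM AMP (to block TRPM4-like currents) throughout. Sample washes from ten seconds to several minutes with a few 1 to 2 s agonist pulses, since recovered channels inactivate quickly. Expect only partial recovery. The mechanism isn't settled, and CDTA might also strip structural metals. Compare equal EGTA and CDTA washes on one patch, where recovery only after CDTA supports trapping.

If you need sustained responses, use T5L, which has a TRPM5-like filter and largely eliminates the rundown. Nematostella TRPM2 is another stable option for pore and calcium-gating questions, although a poor substitute for human ligand pharmacology. With either, confirm key findings in human wild type.

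With wild type, still treat each patch as having limited open time. Excise into EGTA, get everything ready before activating, and use fast pulses just long enough to reach the peak. Saturating ADPR, around 30 µM, with about 100 µM free calcium makes a useful reference. Bracket each test pulse with reference pulses and normalize to the interpolated response. If the decline is too fast, use one application per patch and compare decay rates across patches.

To check for an additional lipid effect, activate fresh patches with and without about 25 to 50 µM diC8 PIP2 from the start. Calcium can promote PIP2 loss, but decay that persists with the lipid supports intrinsic inactivation. If T5L also fades, look again at PIP2 depletion and the freshness of your lipid stock.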